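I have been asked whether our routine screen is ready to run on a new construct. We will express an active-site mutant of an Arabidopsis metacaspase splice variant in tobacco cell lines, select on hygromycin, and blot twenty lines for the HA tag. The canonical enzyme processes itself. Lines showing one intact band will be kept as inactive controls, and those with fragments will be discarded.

The acceptance rule assumes that shutting off one source of a signal shuts off all of it. Wherever a second source exists, such a rule rejects sound material. My mutant retains its cleavage sites, and I know neither how this variant is processed nor what tobacco proteases will do to it. I could throw out every good line, or keep only weak expressers whose fragments are too faint to see.

The mutation takes away self-cleavage and leaves other cleavage possible. The 84 kDa splice variant of calpain-3 is my warning: in melanoma cells, wild type and mutant both show plenty of full-length protein and similar fragments, probably made by other enzymes, while essentially only the wild type hurts the cells. For a plant enzyme that is just grounds for suspicion, but the screen should wait. I will first blot empty vector, wild type and mutant at one harvest time, including samples ground directly in denaturing buffer. Unless the mutant's fragments vanish, I will drop the single-band rule and accept lines on sequence, expression and a substrate assay.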